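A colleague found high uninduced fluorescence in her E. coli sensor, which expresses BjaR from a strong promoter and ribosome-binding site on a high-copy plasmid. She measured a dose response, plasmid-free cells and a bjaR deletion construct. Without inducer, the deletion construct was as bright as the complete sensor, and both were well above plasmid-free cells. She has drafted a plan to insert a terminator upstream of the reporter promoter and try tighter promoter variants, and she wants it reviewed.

Her plan is sound. An overabundant LuxR-type activator can switch on a reporter without ligand, and sharply reducing its translation helps when the background vanishes with the activator removed. Here, deleting bjaR left the background untouched, so making less BjaR cannot cure it. Readthrough or basal activity of the reporter promoter is the likely source, and her changes address both. She should build them as proposed, then measure with and without inducer to confirm that the baseline falls while the response survives.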